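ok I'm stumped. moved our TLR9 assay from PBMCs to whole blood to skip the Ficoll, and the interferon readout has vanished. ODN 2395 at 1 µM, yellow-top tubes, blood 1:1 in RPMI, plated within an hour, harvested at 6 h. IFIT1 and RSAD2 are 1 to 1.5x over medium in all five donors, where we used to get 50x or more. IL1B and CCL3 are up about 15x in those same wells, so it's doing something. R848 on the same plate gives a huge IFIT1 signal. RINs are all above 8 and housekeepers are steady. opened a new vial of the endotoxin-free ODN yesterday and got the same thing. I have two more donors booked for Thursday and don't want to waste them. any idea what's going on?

My best bet is the move to whole blood itself. Yellow tops are usually ACD, and in diluted ACD blood at 6 h, a CpG-C like 2395 can give mainly IL-1/NF-κB genes with little or no interferon. R848, a small molecule, still works and shows the interferon pathway is intact. This doesn't happen in every lab and the cause is unsettled, so use Thursday to check it.

Plasma is my first suspect. Its proteins bind phosphorothioate oligos and other cells soak them up, so a PBMC dose may fall short for pDCs. The backbone can also activate complement, which could explain IL1B and CCL3 without TLR9.

Next I'd suspect the ACD, which chelates calcium and acidifies the culture. Hirudin is the cleanest alternative, as heparin can compete with oligo uptake. Timing comes third, since a weakened response may emerge later than 6 h.

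On Thursday, draw ACD and hirudin from both donors, using heparin if that's all you can get. Test 1, 3 and 10 µM at 6 and 20 h, alongside medium, R848 and a matched non-CpG control. At 1 µM, also run washed blood cells in RPMI with 10% FBS, and PBMCs with and without 50% autologous plasma.

If washing rescues IFIT1 and adding plasma kills it, plasma is the problem. Rescue by hirudin alone points to ACD. If the control ODN also raises IL1B, that signal isn't a usable TLR9 readout. B cell activation by flow may still be, if you don't need interferon.

Washed blood would still let you skip Ficoll. If only PBMCs work, try CPT or SepMate tubes, and freeze Thursday's supernatants for IFN-α either way.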